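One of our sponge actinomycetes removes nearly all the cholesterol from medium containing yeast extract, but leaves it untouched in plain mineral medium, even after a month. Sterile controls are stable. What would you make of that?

Most likely it can degrade cholesterol but needs a vitamin or amino acid from the yeast extract to grow. The next possibility is cometabolism, in which it grows on yeast extract and degrades or merely transforms the sterol, for example to cholestenone. Cholesterol also sticks to biomass, which sterile controls won't reveal, so extract whole cultures, including cells and flask walls.

The quickest test is to put washed cells into mineral medium with a carbon source it likes, such as glucose or pyruvate. If that fails, the medium is lacking something. Try B vitamins including B12 and, separately, 0.01% vitamin-free casamino acids. For a sponge isolate, also match the sea salts between the two media.

If it grows on the simple substrate, cometabolism or difficulty starting on solid sterol becomes likelier. Compare 0.005 to 0.01% yeast extract with and without 1 mM cholesterol, measuring protein over two weeks. Extra biomass with cholesterol indicates growth on it, whereas a steroid product accumulating without extra biomass indicates transformation. A heavier inoculum can help a slow starter, and killed cells at a similar density will reveal sorption. Before scoring it negative on cholesterol alone, compare no carrier, 1% methyl-β-cyclodextrin and 0.05% tyloxapol, each with a cholesterol-free control, since some actinomycetes respond to only one of these carriers.

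If the result remains unclear, look for the ring-cleavage genes kshA and hsaC in the genome. For routine work, simply keep a trace of yeast extract in the medium.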